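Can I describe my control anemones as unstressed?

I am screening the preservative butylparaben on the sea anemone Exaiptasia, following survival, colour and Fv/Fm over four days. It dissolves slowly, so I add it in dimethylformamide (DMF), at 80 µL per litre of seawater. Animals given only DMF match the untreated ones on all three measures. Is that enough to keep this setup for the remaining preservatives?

Best answer: Drop the DMF if you can. Stir excess compound in seawater, in glass, for at least 48 h at test temperature, let it settle for an hour, then dilute the particle-free central 80% and measure the concentrations.

Your three endpoints can miss solvent stress. The coral Montipora digitata can eject digestive filaments below the customary 100 µL/L of DMF while all three stay normal. That evidence covers one clone, so check your anemones. If DMF must stay, minimize it and compare thread ejection and retraction between both controls under a stereomicroscope.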